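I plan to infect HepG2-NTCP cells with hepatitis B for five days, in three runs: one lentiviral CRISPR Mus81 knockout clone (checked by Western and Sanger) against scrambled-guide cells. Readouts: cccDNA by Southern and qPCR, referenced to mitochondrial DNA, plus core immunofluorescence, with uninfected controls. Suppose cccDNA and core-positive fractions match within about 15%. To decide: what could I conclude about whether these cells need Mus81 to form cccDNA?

The knockout is a single clone, so it could carry off-target edits or clonal quirks. That would matter greatly if infection had fallen, because the loss could be wrongly blamed on Mus81. Here nothing has changed. To hide a real requirement, an unintended edit would have to bypass Mus81 and happen to restore both cccDNA and the core-positive fraction to almost exactly control levels. That is too unlikely to alter the reading.

Western and Sanger establish the knockout. The Southern distinguishes cccDNA from the relaxed circular DNA that can inflate qPCR, and matching core staining indicates that the cccDNA is functional.

I could conclude that these HepG2-NTCP cells do not need Mus81 to form cccDNA during a five-day infection. A difference within about 15% across three runs is compatible with ordinary assay variation. This leaves room for a small contribution, or a role that another nuclease can cover, but Mus81 itself is dispensable under these conditions.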